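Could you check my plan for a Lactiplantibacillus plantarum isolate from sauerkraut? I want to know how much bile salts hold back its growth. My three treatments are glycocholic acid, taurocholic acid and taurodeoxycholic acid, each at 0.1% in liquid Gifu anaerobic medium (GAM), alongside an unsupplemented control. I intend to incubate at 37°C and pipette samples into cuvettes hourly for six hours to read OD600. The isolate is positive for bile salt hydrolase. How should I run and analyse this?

The standard approach is to give every salt at 0.1% and follow turbidity, and its weak spot appears when the panel includes glycodeoxycholic acid (GDCA). GAM cultures with 0.1% GDCA can gradually set, preventing proper sampling. Evidence for that is limited, but it justifies starting that salt at 0.05% and checking that the tubes still flow.

Your panel contains no GDCA. Taurodeoxycholic acid (TDCA) has the same deoxycholate core, but it remains usable at 0.1%, as do your other two salts. Go ahead at the concentrations you chose.

1. Prepare the three treatments from one batch of GAM, using 10 mg of bile salt per 10 mL. Make the bile-free control from that batch too.
2. Reserve some of each medium uninoculated to serve as its blank.
3. Inoculate all four conditions to the same starting density from one overnight culture. Set up replicates from independent overnight cultures.
4. Incubate anaerobically at 37°C. At the start and every hour through hour six, mix gently, withdraw a sample and read OD600. Dilute any sample beyond the instrument's linear range in its matching medium.
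5. Subtract the matching blank and multiply by any dilution factor.
6. Calculate 100 × treated OD600 / control OD600 at each time point, and plot the mean and spread against time.
7. Describe the result as relative turbidity. A falling percentage can simply mean that the control is growing faster, so add colony counts if you want to say that cells died.

The hydrolase result gives you no reason to reduce TDCA. A strain can deposit heavy white precipitate over several days on agar containing more TDCA and still be readable over six hours in GAM at 0.1%. Your planned curves will show how much each salt restrains this isolate at that dose.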